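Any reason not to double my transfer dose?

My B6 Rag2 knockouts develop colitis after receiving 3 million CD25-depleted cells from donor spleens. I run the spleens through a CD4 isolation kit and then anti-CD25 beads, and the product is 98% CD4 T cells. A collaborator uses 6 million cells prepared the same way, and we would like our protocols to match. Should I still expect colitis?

Your product is 98% CD4 T cells, so it carries almost no B cells, and the recipients have none of their own. Raising the dose can prevent colitis with CD25-depleted whole splenocytes, where about 6 million conventional CD4 cells, abundant B cells and residual CD25−Foxp3+ cells together rebuild regulation. Your isolation removes the B cells that converted regulatory T cells need in order to accumulate. Purified CD4 cells remain colitogenic at 6–10 million, so match your collaborator's dose and keep your usual weighing, humane endpoints and histology.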